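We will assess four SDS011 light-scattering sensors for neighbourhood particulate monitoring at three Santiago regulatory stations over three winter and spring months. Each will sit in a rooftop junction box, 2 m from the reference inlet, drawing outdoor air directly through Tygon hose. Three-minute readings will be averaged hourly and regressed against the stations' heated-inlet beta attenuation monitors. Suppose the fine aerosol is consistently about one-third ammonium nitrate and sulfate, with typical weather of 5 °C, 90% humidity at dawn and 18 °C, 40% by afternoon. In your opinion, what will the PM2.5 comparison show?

I begin with what each instrument senses. The SDS011 responds to light scattered by particles, including any water they hold, whereas the heated beta monitor measures approximately dry mass. Even with constant dry PM2.5, the sensor could show a daily cycle.

With one-third ammonium nitrate and sulfate, I estimate a hygroscopicity parameter of roughly 0.2 to 0.3. At 90% humidity, particle volume would then be three to four times its dry value, plausibly doubling or tripling the signal. At 40%, growth is slight. Warmth from the electronics could help, since a 3 °C rise brings 90% down to about 73%, but that still leaves substantial water, and the hose does no drying.

The heated reference can also lose ammonium nitrate, widening the gap. I would guess that costs around a tenth of the mass, much less than the water effect. Tubing losses work the other way, but should be modest for fine particles and would not cancel a daily swing.

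I expect the sensors to track pollution episodes and agree with one another, while reading roughly 1.5 to 3 times higher relative to the reference at dawn than in the afternoon. Afternoon values should be near the reference or somewhat below it. The pooled hourly regression will show humidity-dependent scatter and a slope that probably falls as spring dries out. I would log humidity at the sensor and fit a growth correction, or dry the inlet, before trusting one calibration.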